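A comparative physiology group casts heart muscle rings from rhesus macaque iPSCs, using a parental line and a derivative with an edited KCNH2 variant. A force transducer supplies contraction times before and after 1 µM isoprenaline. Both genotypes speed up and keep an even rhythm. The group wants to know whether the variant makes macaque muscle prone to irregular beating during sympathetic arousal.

Start with what generates the numbers. Contraction times t(i) give intervals I(i) = t(i+1) − t(i), and extra beats widen their standard deviation, SD. During arousal, SD depends on both the muscle's susceptibility and the input from its nerves.

KCNH2 can affect both, because variants can make sympathetic neurons hyperactive. Isoprenaline gives each genotype identical input, erasing differences in firing, local release and co-transmitters. It can therefore steady mutant muscle that nerves would destabilize.

It follows that the input must come from neurons. Fuse day-40 sympathetic organoids to four-week rings for six weeks, making all-parental, all-variant and parental-muscle/variant-neuron tissues. Block the organoids' cholinergic influence with 100 nM atropine, then excite them with 30 µM nicotine. Since the response can fade, calculate:

ΔSD = SD(first 30 seconds of nicotine) − SD(baseline).

Compare genotypes, checking traces because smooth acceleration also widens SD. Excess ΔSD in hybrids over all-parental tissues isolates the neuronal contribution, which may persist under propranolol.

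Support comes from limited human cell work, so first verify that nicotine accelerates innervated macaque controls and spares neuron-free rings.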